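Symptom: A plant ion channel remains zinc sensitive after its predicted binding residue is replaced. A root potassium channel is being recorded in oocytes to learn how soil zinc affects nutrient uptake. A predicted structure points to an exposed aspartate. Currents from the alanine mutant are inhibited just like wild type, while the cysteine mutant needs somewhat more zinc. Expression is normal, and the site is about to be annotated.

Likely cause: The model may have selected the wrong residue. Cysteine can form its own zinc contact, and lysine can act remotely, so modest effects from either cannot override an unchanged alanine curve.

Action: Annotate the side chain as unnecessary for inhibition, with coordination in doubt. Revisit the model, record from alanine mutants of neighbouring candidates, and seek a structure containing zinc. A true ligand is occasionally dispensable, and reports from different labs conflict, so check the metal's distance from this aspartate before making a final call.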